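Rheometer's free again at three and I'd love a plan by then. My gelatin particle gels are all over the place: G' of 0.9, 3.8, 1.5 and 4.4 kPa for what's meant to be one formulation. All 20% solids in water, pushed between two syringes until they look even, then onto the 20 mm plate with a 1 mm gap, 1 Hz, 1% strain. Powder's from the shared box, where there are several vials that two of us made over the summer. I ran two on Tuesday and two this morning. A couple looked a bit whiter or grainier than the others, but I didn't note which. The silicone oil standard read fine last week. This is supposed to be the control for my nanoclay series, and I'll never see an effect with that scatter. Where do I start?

Start with the mixing and the powder. Shear makes uncrosslinked gelatin particles stick together, so mixing until they look even can give very different gels. Whiteness suggests undermixing or trapped air, which stiffens them, and graininess suggests dry clumps. The vials may also differ in particle size, crosslinking, moisture or drying method. High vacuum, even without heat, can slow wetting and leave a weaker gel if you mix straight away. Then there's temperature and timing, because gelatin softens with hand warmth and keeps stiffening for hours after cooling. The oil result makes the instrument an unlikely culprit.

Before three, label the vials, ask how each was dried and pick two, ideally one from each maker. Put 20 µL of water on a little of each: it should vanish in about a second. Prepare three separate samples from each, using 120 mg powder and 480 µL water, as your gap takes about 0.31 mL. Stagger them so all get an hour's capped soak before mixing, to even out wetting. Expel the air before joining the syringes, then give each the same count, say 150 back-and-forth cycles at one per second. Photograph each one and load it promptly. If time is tight, duplicates will do.

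Run them alternating between vials, with the plate fixed at 20 °C. Close the gap slowly, trim, cover with a solvent trap or oil the edge, and wait five minutes for the normal force to relax. Record five minutes at your usual settings and read G' at the same time point. Finish one sample with an amplitude sweep to confirm that 1% is in the linear range.

If repeats agree within about 10 to 20% but the vials differ, it's the powder. If one vial still scatters, especially with the white or grainy samples, hydrate overnight in the fridge, spin out the bubbles and equilibrate at 20 °C before mixing. If smooth samples scatter, check for slip with serrated plates or sandpaper, and make sure the swollen particles are under about a tenth of the gap. If everything agrees, either the tighter routine fixed it or an untested vial is the odd one.

For the nanoclay series, make or pool enough powder for the whole study, air dry it for 24 hours at 25 °C and about 25% relative humidity, then sieve, blend and seal it. Keep the soak if any was vacuum dried or wets slowly. Run a clay-free control every session.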